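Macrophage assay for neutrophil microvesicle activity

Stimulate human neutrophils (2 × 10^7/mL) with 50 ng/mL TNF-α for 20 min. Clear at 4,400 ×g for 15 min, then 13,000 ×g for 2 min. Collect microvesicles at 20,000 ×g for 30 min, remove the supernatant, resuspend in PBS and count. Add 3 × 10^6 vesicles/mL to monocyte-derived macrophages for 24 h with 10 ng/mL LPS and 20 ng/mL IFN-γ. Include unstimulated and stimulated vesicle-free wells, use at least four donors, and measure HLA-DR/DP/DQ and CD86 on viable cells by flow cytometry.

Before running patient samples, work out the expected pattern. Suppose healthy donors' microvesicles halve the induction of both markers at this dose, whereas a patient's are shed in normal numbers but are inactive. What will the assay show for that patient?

I start with what reaches the macrophages. The dose is set by vesicle count, and this patient sheds normal numbers, so patient and healthy wells receive the same number of particles from a similar amount of preparation. Any difference should reflect vesicle activity, unless something else travels with the pellet.

The obvious passenger is TNF-α, because the pellet isn't washed. If roughly 10 to 20 µL of supernatant remains from each millilitre, that leaves 0.5 to 1 ng of TNF-α. Spread over one to several millilitres of culture, it gives about 1 ng/mL or less. That could matter to resting macrophages, but these receive LPS and IFN-γ and will typically make several ng/mL of their own within hours. To distort the comparison, the carryover would have to shift an already strong response substantially, and I think that is unlikely. Healthy preparations carry the same residue too.

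I also wonder whether soluble neutrophil products, such as proteases or annexin A1, could suppress the markers and make inactive vesicles look active. They would have to supply a sizeable share of the healthy twofold effect after a dilution of roughly fiftyfold or more. Twenty minutes of TNF-α alone gives limited degranulation, and any serum in the culture would inhibit the proteases further, so I don't expect that either.

I therefore expect the patient's vesicles to leave HLA-DR/DP/DQ and CD86 at about the level of the stimulated vesicle-free wells. If I set unstimulated cells to 0 and stimulated cells to 100 for each macrophage donor, healthy vesicles should give about 50 and the patient's about 100 for both markers. The assay will show a normal vesicle count with loss of suppression, correctly reporting the defect.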